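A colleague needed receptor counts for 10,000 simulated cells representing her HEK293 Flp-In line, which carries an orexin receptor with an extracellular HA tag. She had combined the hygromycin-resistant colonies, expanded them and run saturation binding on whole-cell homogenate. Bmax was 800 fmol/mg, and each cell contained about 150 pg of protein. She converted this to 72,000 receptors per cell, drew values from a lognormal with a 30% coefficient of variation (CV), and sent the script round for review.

The mean is right: M = 0.602 × 800 × 150, or about 72,000. The spread is unsupported. These cells share an integration site, but they were selected only for resistance. Some receptors express evenly in such pools, while others range from undetectable to very high. If half her cells are negative, the rest average 144,000, so her script would double the number of expressers and halve their receptor count.

She should stain the tag in permeabilised cells, since homogenate binding includes internal receptor, and run flow cytometry with parental cells setting the threshold. She can then resample the background-corrected intensities, scaled to average M.

Until then, the shape is unknown. Alongside her narrow case, she should try negative fractions f of 0, 0.25 and 0.5, with expresser CVs c from 0.35 to 1.5. Lognormal expressers take σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These settings are only stress tests. If her conclusions differ between them, she needs the staining before reporting anything.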